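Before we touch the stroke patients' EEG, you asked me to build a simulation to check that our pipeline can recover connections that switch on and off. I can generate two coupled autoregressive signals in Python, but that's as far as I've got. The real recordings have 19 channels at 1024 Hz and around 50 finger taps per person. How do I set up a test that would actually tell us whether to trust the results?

Build a simulated dataset that matches the real one, with 19 channels, 1024 Hz and 50 trials, and run it through the entire pipeline, including preprocessing. The essential addition is scalp mixing, because volume conduction can create connections that your two-signal test would never reveal.

- Extend to about five sources with damped 10 and 20 Hz oscillations and delays of 10 to 30 ms. Include a chain, a common driver and an isolated source. Check that the companion matrix eigenvalues stay inside the unit circle in every coupling state.
- Make trials run from 2 seconds before the tap to 2 seconds after, plus a discarded settling period. Switch links on for 100, 250 or 500 ms at several strengths, with about 30 ms of jitter between trials.
- Project the sources onto your montage using an MNE-Python forward model. Add spatially correlated 1/f background and sensor noise at signal-to-noise ratios of roughly 10, 0 and minus 5 dB.
- Create a null version with no coupling but with tap-related power changes and an evoked response. This tests whether activation gets mistaken for connectivity.
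- Run about 100 datasets per condition, scoring detections, false links, reversed directions, and onset and offset errors. For electrode-level analysis, decide beforehand which electrodes represent each source.

Start with clean, unmixed sources, then add noise, then mixing, so you can see which step breaks recovery. Try downsampling to 256 Hz with orders of 8 to 15, and sweep the adaptation rate or window length. If you use a General Linear Kalman Filter, compare fitting all trials jointly with fitting each separately and averaging the connectivity. Joint fitting follows switches faster but can produce false links at 1024 Hz, while separate fits are steadier but lag. Judge settings by recovery, since a model can fit well and give the wrong network. Tune on one set of random seeds and score on fresh ones.

Let's fix the pass criteria first. I'd suggest 80% detection, timing within 50 ms, and any false link in no more than 5% of null datasets. If it fails, try fewer regions and broad before-and-after windows.

Finally, simulate two groups with identical coupling, giving one weaker rhythms and more variable taps. Stroke can produce both, and we need to know whether they create a false group difference.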